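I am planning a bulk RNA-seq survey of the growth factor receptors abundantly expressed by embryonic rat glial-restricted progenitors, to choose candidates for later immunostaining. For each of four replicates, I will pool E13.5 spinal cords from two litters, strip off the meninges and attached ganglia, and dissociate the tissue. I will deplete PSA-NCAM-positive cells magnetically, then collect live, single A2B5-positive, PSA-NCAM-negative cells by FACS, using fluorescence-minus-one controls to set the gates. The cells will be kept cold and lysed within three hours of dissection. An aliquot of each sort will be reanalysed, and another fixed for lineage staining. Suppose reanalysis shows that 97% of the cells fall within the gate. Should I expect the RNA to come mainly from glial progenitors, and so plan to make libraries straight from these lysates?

Your 97% tells you that the sorter collected what you asked for. Whether those cells are glial progenitors depends on what else in an E13.5 cord could be A2B5-positive and PSA-NCAM-negative, since A2B5 recognises gangliosides that are not exclusive to glia.

Young neurons and their precursors are the most plentiful candidates, but at this age they carry PSA-NCAM, and you select against it twice. Sensory neurons, neural crest derivatives and meningeal cells largely leave with the tissue you strip away, while singlet gating limits passengers stuck to positive cells. Some less committed neuroepithelial cells may get through, because differentiation is continuous. Still, this marker combination, in this tissue and at this age, is how rat glial-restricted progenitors are defined, so you are not borrowing a label from a setting where it might mean something else.

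Could a small minority of cells supply most of the RNA? The 3% outside the gate would need about thirty times as much RNA per cell to contribute even half, which is implausible among these small embryonic cells. They could contribute a few conspicuous transcripts, and that would matter if you were claiming faint expression of a receptor. You are choosing abundant ones, and the later immunostaining will show which cells carry them.

Handling is also a small concern for this purpose. Dissociation induces immediate early and stress genes, but three hours spent mostly in the cold is unlikely to transform the set of abundant receptor transcripts. Four separate pools will also expose a candidate that owes its place to one poor dissection.

So yes, I would expect the RNA to come mainly from glial progenitors, and I am fairly confident of that, though less so that every cell is already restricted in fate. The aliquot you are fixing gives you a check on identity that is independent of the gate, and I see no reason to add another purification step at the cost of cells and time. Make the libraries straight from these lysates.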